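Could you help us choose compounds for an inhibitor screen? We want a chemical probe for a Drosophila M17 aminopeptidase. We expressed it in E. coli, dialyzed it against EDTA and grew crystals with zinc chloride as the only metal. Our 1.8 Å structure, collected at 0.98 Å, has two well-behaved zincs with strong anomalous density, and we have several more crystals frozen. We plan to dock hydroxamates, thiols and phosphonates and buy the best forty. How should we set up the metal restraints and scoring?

Your restraints and rankings depend on the element, so I would identify it first. These enzymes can hold E. coli manganese at both sites after a preparation like yours, although the evidence is too sparse to say how frequently. Manganese would refine acceptably as zinc and show anomalous density at your wavelength. It binds sulfur less readily, however, so thiols could rank misleadingly.

First, back-soak a crystal if you can and check its fluorescence for manganese (5.90 keV), zinc (8.64 keV) and other metals.

Next, collect at 0.98 and 1.305 Å on that crystal to span the zinc edge, leaving Friedel pairs unmerged. Compare model-phased anomalous maps at equal resolution, using sulfurs to gauge noise. A site that falls to about one-fifth at 1.305 Å holds zinc. One that increases about 1.6-fold holds manganese, provided the spectrum excludes iron, cobalt, nickel and copper.

Then refine again and parameterize the docking accordingly, with metal–oxygen distances of 2.0–2.1 Å for zinc or 2.15–2.2 Å for manganese. Finally, assay your purchases against enzyme of measured metal content, because the crystal cannot tell you what the fly uses.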